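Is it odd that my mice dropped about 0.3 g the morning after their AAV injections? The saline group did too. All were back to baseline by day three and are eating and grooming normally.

No, that's normal. A 0.3 g drop is only about 1 to 1.5% of an adult mouse's weight, well within daily variation. Since the saline group did the same, it most likely reflects handling, or anaesthesia if you used it, and slightly less eating overnight.

Carry on as planned, weighing at the same time of day so that the feeding cycle doesn't add noise. You would only need to look closer if a mouse kept losing weight, approached your protocol's limit or became hunched or inactive.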